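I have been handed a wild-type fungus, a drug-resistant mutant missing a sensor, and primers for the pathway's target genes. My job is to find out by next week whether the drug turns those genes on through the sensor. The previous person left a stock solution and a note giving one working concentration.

How does that concentration compare with what stops growth? If it is a huge excess, my mutant could induce these genes through another route despite being resistant, and I would undervalue the sensor. So I will first measure the dose giving 90% inhibition of wild-type growth. Then both strains get vehicle and about 1, 10 and 100 times that dose. I will base my answer on the lowest treatments that clearly induce wild type and state the range where it holds. Partial induction at the top would not cancel dependence lower down.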